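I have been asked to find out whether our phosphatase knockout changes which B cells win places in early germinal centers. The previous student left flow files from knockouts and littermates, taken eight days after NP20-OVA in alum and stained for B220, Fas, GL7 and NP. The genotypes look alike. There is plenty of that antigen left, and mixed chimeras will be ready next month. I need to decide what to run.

These percentages arise from a contest between hapten binders and carrier binders. At twenty NP per OVA, avidity nearly eliminates the carrier side, so stronger dominance would hardly register. Chimeras given that stock could miss it too.

I will pilot lighter conjugates, near 3 and 9 NP per OVA, until both populations coexist, with OVA leading under one and NP under the other. Then I will stain for both and compare each mouse's dominant-to-subdominant ratio between genotypes. If the phosphatase restrains dominance, knockouts should exaggerate whichever specificity leads.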